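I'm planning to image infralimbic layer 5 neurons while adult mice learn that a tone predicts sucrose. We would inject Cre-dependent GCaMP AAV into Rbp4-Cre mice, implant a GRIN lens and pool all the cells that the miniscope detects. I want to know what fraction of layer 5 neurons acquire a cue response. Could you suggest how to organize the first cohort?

Find out which layers will express GCaMP before you implant lenses. Rbp4-Cre is confined to layer 5 in motor cortex, but in medial prefrontal cortex it also labels some layer 2/3 neurons. Pooling everything could credit their responses to layer 5. Labs also get different prefrontal patterns with another line, Ntsr1-Cre, so look at your own stock.

Confirm your founder line, then inject a Cre-dependent reporter into deep infralimbic cortex in two or three mice, with motor cortex as a control. Immunostain the reporter to recover cells and axons that native fluorescence misses. Add calbindin for layer 2/3, Ctip2 for layers 5b and 6, and FoxP2 for layer 6. Count cells by layer, paying most attention to the calbindin band, and inspect accumbens and mediodorsal thalamus for axons.

Use that map to aim the lens away from labeled superficial cells, and register each imaging field to stained sections afterward. Calculate your layer 5 fraction only from fields that you can place in layer 5.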